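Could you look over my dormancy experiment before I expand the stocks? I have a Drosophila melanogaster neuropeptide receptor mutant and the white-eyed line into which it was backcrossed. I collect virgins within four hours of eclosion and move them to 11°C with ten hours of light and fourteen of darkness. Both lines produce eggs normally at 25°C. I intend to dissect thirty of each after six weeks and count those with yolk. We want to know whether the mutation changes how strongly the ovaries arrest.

Spread your dissections over time, because six weeks probably falls after the deepest arrest. Under these conditions, expect roughly half of wild-type females to show yolk within a fortnight. Incidence drops to a minimum around three weeks, then climbs back to about half by weeks 6–9 while they are still cold. A difference at six weeks alone could reflect the depth of arrest, its timing or its persistence.

1. Sample both lines at transfer and after 1, 2, 3, 4, 6 and 9 weeks. If you can afford only one date, use three weeks, accepting that it will say little about maintenance.

2. Allow at least four independent vials of about ten females per line and date. That means 280 per line, plus controls and spares.

3. Score any female with a chamber at stage 8 or above as positive. Write down the leading stage and any degeneration, since one yolky chamber counts the same as a full ovary.

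4. Verify that newly emerged females all score negative and that those held for a week at 25°C all score positive.

5. Plot each proportion p with its standard error, sqrt(p(1−p)/n), where n is the number scored. Forty flies leave a 95% margin near 15 points at mid-range, and vial differences add to it.

6. Find each line's minimum, then compare the later rises. Use your white-eyed line as the reference, because such backgrounds can retain substantial yolk even at three weeks. A mutant that stays low while its control rebounds maintains arrest more strongly.

7. Warm additional females after three weeks and expect some mature eggs within seven days. Recovery after six cold weeks can be slow and incomplete.

The expected timing comes from a single laboratory, so trust your own control curve over my dates. Early or late yolk alone is no reason to suspect the incubator.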